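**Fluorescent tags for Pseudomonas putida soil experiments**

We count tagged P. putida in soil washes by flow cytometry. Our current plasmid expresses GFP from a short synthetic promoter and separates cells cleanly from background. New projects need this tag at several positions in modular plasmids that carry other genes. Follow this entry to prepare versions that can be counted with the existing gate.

1. Preserve the promoter's upstream junction where possible. Polymerase contacts that region, and in E. coli a different four-base scar can change expression more than tenfold.
2. Measure every new junction in P. putida, since this approach is unvalidated there.
3. If cells miss the gate, insert 36 random bases between scar and promoter in the worst context, because designed neutral spacers behave unpredictably.
4. Screen roughly two 96-well plates against the original tag's brightness. Retest and sequence matches.
5. Check each finished plasmid, because insulation may be incomplete.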